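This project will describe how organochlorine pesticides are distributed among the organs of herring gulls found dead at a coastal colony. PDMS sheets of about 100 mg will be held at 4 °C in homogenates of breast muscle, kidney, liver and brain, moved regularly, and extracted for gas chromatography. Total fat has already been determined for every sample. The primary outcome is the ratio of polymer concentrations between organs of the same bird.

Every sheet will receive its own correction for absorbed lipid, which adds pesticide to the extract. We will record its clean, dry mass, m, on a microbalance. After exposure we will wipe it, rinse it briefly with water, dry it and weigh it again. The increase divided by m gives f.

Concentrations will be reported as C = A / [m(1 + Kf)], where A is the pesticide amount less the blank. K will be that pesticide's lipid/PDMS partition coefficient, or 23 where none is available. On that default, ignoring a 1% gain overstates C by nearly a quarter.

We will neither pool f across organs nor estimate it from total fat. Uptake can vary twofold or more between tissues without following their fat content, and a lean kidney may transfer twice as much as a fattier brain. That expectation comes from sparse marine mammal evidence, so gull values must be measured afresh.

Procedural blanks and replicates will establish weighing noise, since gains may be only 0.3 mg and are merely a proxy for lipid. Agreement between two sheet thicknesses after correction will confirm equilibrium. Within-bird ratios will appear both corrected and uncorrected.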